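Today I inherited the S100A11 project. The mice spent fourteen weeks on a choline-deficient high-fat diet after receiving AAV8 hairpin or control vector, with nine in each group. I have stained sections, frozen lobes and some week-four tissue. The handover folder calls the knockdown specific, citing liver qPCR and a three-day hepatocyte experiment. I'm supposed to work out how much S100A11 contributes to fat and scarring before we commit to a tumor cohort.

What does "specific" rest on here? I have transcripts from animals and a few days in culture. Neither tells me whether S100A10 protein survived fourteen weeks of S100A11 suppression, and it can slip while both checks look fine. Support for that is slim and comes from a different model, so I need to look for myself.

My first job is blotting both proteins at both times, with antibodies that don't cross-react. I'll normalize to total protein, divide by the control mean and set each result beside that liver's mRNA.

Suppose S100A10 is down. Some of any reduction in scarring might then belong to it. For fat I can't even predict the direction, because labs get opposite answers. I'd need an S100A10-only knockdown on our diet, at comparable depletion. Subtracting that group would assume additivity, so I'd also request S100A10 restoration and a second hairpin.

Losing S100A10 also favors tumors in fatty liver, so flat counts in the next cohort could conceal protection. I'll record volumes separately.

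For now, my draft will say "effect of the knockdown treatment."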